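When is a picture insufficient evidence? In virus-infected bacterial cultures, cells lacking biofilm matrix can form clumps that imaging scores as biofilm. This flatters defective mutants, and a matrix stain is needed to confirm which strains really build it.

In stained pollen, blobs that are probably escaped cytoplasm can be tallied as viable grains, making some varieties seem better than they are. In either field, resemblance lets the wrong objects in.

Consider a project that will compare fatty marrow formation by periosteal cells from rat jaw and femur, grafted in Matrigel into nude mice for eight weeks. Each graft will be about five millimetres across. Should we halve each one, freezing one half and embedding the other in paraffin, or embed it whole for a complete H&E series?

The complete series would identify fat solely as round gaps, and gaps have more than one origin. Vacuoles that are probably residual gel would join the adipocytes, as clumps join biofilm and blobs join grains. Whichever grafts retained more could wrongly seem more adipogenic.

Halve the grafts. Perilipin staining works in paraffin, but Oil Red O needs the frozen half, where lipid survives. Run both with a fat-containing control, and name a vacuole an adipocyte only when its rim is perilipin-positive and lipid staining agrees. Use the paraffin half also to compare the cavities with native marrow, seeking megakaryocytes, sinusoids and blood precursors, since crowded cells alone could be inflammation.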